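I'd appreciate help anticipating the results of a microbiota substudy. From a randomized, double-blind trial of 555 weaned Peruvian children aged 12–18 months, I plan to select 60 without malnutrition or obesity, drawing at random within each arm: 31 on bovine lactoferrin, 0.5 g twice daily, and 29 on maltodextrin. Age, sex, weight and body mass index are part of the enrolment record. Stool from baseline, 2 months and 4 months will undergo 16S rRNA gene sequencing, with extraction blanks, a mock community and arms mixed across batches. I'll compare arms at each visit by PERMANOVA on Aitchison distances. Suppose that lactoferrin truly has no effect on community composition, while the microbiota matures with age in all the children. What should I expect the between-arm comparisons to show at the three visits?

The useful comparison is between the differences among individual children and the difference that chance can put between your arms. With 60 children, an arbitrary two-group label explains on average about 1/59, or 1.7%, of the variation in Aitchison space. PERMANOVA judges your labels against exactly that background.

Could the arms start at different body sizes and so carry different communities? With 31 and 29 children, the standard error of the difference is about 0.26 standard deviations, so small imbalances are expected. Suppose, generously, that body size explains 5% of community variation. Even a gap of half a standard deviation would pass only about 6% of that to the arm label, or roughly 0.3% overall. Excluding malnutrition and obesity narrows the range further. Provided you apply those exclusions to enrolment measurements, random sampling preserves the randomization, and the permutation test already allows for such chance imbalances. Your enrolment records will show whether the draw was unusual.

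Maturation could be much larger, since four months is substantial at this age. However, both arms age by the same amount and you compare them at the same visit. With ages spread over six months, their means should differ by only about two weeks, roughly. Maturation therefore moves both groups together, and mixing arms across batches keeps processing differences from separating them.

You should expect no significant difference at baseline, 2 months or 4 months, with overlapping ordinations and R² around 1.5–2% each time, while both arms drift together with age. The p-values can fall anywhere between zero and one, and need not rise or fall across visits. Each test has a 5% false-positive chance, giving about 14% for at least one if independent, and somewhat less because the same children recur. An isolated marginal result would still be compatible with no lactoferrin effect.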